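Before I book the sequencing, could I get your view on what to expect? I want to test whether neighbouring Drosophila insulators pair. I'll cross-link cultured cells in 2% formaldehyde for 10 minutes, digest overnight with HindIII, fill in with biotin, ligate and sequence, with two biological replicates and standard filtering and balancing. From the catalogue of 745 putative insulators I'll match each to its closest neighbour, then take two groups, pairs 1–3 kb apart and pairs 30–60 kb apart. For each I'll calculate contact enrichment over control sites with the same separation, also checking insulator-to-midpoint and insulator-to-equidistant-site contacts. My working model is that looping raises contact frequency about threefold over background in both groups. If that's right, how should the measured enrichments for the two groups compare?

Hi-C records ligations between restriction fragments, so it cannot locate a contact more finely than the fragments involved. HindIII cuts roughly every 3–4 kb. Insulators 1–3 kb apart will therefore usually sit on the same fragment or adjacent ones. Same-fragment products are filtered out, and adjacent-fragment products are dominated by religation and incomplete digestion, so they are often discarded too. Your midpoint and equidistant controls will frequently fall on those very fragments. At 30–60 kb, roughly ten or more fragments separate the partners, so anchors and controls can be distinguished.

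Even if both groups truly loop equally, then, I wouldn't expect equal measurements. The distant pairs should show enrichment, perhaps somewhat below threefold because each fragment includes flanking DNA. The close pairs should look near background or give no usable estimate, which would say nothing about whether they pair. Deeper sequencing won't fix that.

Before booking, map the pairs onto a virtual digest. To test the close group, use Micro-C, or at least a four-base cutter such as DpnII.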